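How do you know that something you have disabled has stopped working?

Biochemists make sugar isomers with an interconverting enzyme, filter it out, and ask which isomers a second enzyme consumes. Several may vanish although only one is accepted, probably because a trace of the first enzyme keeps converting the others into it.

Fly anatomists label nerve terminals with a reporter meant to light up only where a genetic driver activates it. False terminals can recur in one brain region, possibly because the reporter needs no driver there. In each case, an apparent remnant of activity is mistaken for a finding.

Use these cases in the following exercise.

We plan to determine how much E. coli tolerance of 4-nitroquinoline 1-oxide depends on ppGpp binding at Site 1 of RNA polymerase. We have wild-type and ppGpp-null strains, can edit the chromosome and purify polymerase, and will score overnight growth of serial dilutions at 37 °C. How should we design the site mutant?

To solve this, notice that mutation is our filter, and the mutant is our supposedly dark background. If binding gets through, cells will survive too well and we will invent other targets to explain it. Since polymerase is essential, we cannot remove it outright and must choose which contacts to destroy.

That choice takes structural knowledge. The traditional allele, β′ R362A R417A K615A ωΔ2–5, came from low-resolution structures and chiefly removes phosphate contacts. Its mild phenotype understates the site, probably because the guanine pocket still binds ppGpp.

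Instead, make β′ K615A I619A D622A Q623A with ω intact, removing base packing, base recognition and one backbone contact. Expect sensitivity near the null's. Before interpreting survival, titrate purified elongation complexes up to 12.5 µM against 0.1 µM radiolabeled ppGpp and spot onto nitrocellulose. Wild type should give an approximate Kd of 17 µM, and mutant binding should be too weak to fit.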